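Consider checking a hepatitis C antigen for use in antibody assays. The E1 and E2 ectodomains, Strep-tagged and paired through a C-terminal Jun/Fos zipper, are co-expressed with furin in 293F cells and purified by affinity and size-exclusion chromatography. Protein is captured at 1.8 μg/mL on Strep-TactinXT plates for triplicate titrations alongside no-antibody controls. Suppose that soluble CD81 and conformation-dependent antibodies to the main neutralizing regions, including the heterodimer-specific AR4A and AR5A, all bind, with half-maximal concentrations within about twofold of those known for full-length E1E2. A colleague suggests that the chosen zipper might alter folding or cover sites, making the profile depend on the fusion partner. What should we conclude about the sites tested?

Your colleague's suggestion has a reasonable basis, since the zipper replaces the transmembrane segments that normally help pair E1 and E2, and a poorly placed scaffold could strain the interface or obstruct an antibody. To matter here, though, it would have to abolish or substantially weaken binding at a site you tested. Every probe binds within about twofold of full-length E1E2, which has no zipper, and that is ordinary variation between such assays. AR4A and AR5A are especially informative because they depend on a properly assembled E1E2 complex, so simply tethering two misfolded subunits would not be expected to satisfy them. CD81 binding independently shows that the receptor site is formed and accessible. Another fusion partner might perform differently, but that would not undermine the result for this one.

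The other point I would weigh is that half-maximal concentrations describe the molecules that bind, so a misfolded subpopulation could lower the plateau without moving the midpoint much. Size exclusion should have removed gross aggregates, and clear titrations across the panel show that there is enough correctly folded material to use. The exact fraction would matter if you wanted to claim a uniformly native preparation, but it does not change whether these epitopes are present.

You can conclude that the CD81 site and the neutralizing epitopes tested, including the heterodimer-dependent AR4A and AR5A sites, are accessible and antigenically native-like in this construct. There is no sign that Jun/Fos materially distorts or covers them, and you do not need a second scaffold before using the antigen to assay antibodies to those sites.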